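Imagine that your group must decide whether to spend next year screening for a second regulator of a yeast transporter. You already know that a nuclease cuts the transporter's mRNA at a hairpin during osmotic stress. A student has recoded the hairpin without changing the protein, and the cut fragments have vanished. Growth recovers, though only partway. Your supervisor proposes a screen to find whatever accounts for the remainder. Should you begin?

Remove the hairpin a second way before you commit to anything. Delete a few codons from its tip, keeping the frame, verify that the transporter works and cutting has ceased, and grow the two mutants together on one plate.

Why bother? Recoding can accidentally supply a 3′ splice site. With a 5′ site upstream, the spliceosome can feed the RNA into decay, so some of your unexplained remainder may be your own creation. Your screen could end up finding splicing factors that matter only in that strain.

So read the altered region for a new pyrimidine, adenine and guanine following a pyrimidine-rich run. Then inactivate the 5′ site in the parent and both mutants. The telling pattern is that the recoded strain catches up with the deletion while the parent barely changes. Confirm the junction by sequencing RT-PCR products.

We know this artifact from a single gene, and your mutants may well agree. Either way, screen only for the shortfall that persists, across stress strengths, in an allele with no added junctions.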